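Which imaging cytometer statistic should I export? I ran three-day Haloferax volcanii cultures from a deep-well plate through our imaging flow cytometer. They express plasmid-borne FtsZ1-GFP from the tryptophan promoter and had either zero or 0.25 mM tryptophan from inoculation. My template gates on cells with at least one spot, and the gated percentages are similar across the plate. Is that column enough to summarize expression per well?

Export intensities, both per cell and per spot, together with spot area and number. Your gate gives a cell with a few faint specks the same score as one with a single focus ten times brighter. Those are the patterns to expect from stationary-phase leak and continuous induction, respectively, so matching percentages can hide a large difference.

Keep the laser power and other acquisition settings fixed, and confirm that they cover at least a tenfold range without saturation. Plot each cell's mean pixel value minus background on a log axis, including a plasmid-free well. Neighbouring specks may merge at your resolution, so trust brightness more than spot number.

Next, dilute the wells into fresh medium with unchanged tryptophan concentrations and run samples at 0, 6, 12 and 18 hours. Score midcell bands separately. Uninduced specks should be gone after about half a day, whereas many induced cells may keep their bright focus. If they do, suspect aggregates and titrate below 0.25 mM or induce more briefly. Aggregation has not been confirmed biochemically, and the tenfold figure is only a guide to check against your export.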